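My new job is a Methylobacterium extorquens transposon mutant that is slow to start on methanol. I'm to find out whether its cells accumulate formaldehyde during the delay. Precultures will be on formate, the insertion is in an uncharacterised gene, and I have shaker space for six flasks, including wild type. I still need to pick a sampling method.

The quantity I want lies behind a membrane. Anything I detect beyond that membrane has had to get out, so a large signal might mean either a large store or an easy exit. With an unknown gene I can't exclude either. Medium alone could have me annotating it as a detoxification gene when it actually affects retention.

Even release at several times the wild-type level, coinciding with the lag, is compatible with a normal internal pool and full viability. So I'll open the cells. I'll inoculate three flasks per strain at OD600 0.2 and pellet 5 mL every two hours, keeping the supernatant for Nash. Each pellet gets five one-minute rounds of bead-beating in a recorded buffer volume, then a Purpald assay. I'll divide the amount recovered by total cell volume and compare it with wild type, alongside colony counts from the same times.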